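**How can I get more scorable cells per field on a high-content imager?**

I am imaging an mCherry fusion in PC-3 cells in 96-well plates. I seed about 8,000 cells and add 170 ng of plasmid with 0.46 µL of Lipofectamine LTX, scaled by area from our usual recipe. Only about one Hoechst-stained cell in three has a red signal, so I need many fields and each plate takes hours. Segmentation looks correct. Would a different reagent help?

In PC-3, the share of cells that express a plasmid can rise as the amount of plasmid falls. These cells take in plenty of DNA, but they also detect it and make interferon, and that defense probably holds expression down. A dark cell may already contain your construct, so pushing delivery harder may achieve little.

Your 170 ng corresponds to about 1 µg in a 24-well plate, which can be ten times the best dose. Before buying anything, try this:

1. Seed as usual, and assign triplicate wells to 170, 85, 42, 17 and 8 ng. The likeliest winner is near 17 ng. Dilute the stock so you can pipette it accurately.
2. Prepare a mix for each dose that delivers **0.46 µL of LTX per well**. The lipid-to-DNA ratio will look very high at the bottom of the series, which is intended.
3. **Do not equalize total DNA with empty vector.** Its effect here is untested, but it is foreign DNA too and could erase the gain.
4. Include lipid-only wells to set the red threshold.
5. Image at 24 and 48 hours with fixed exposures and a dead-cell stain. Extract the positive fraction, intensity per positive cell and live count, since they may favor different doses.
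6. Pick the lowest dose at which the positive fraction has leveled off, checking that the fusion is bright enough to score.

Moving from a minority of red cells to a clear majority is a reasonable hope. If you still need more, test leaving serum in during transfection for a modest gain, or move to electroporation.

Support for this is narrow, and the 96-well amounts are simply scaled by area. The mechanism is also unproven, because a higher lipid ratio might just make better complexes. To see whether your cells react, measure IFNL1 by RT-qPCR across doses against lipid alone. Downstream antiviral genes tend to stay on even at low doses, so they are a poor guide.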